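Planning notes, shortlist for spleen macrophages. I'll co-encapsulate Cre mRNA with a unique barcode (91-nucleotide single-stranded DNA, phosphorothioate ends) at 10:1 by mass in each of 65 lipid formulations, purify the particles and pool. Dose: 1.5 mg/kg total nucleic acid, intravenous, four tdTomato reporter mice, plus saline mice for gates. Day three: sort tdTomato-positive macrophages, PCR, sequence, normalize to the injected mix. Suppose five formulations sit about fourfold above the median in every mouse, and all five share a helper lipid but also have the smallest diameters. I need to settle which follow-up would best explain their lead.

The main difficulty is that helper lipid and diameter travel together in your five leaders. The lipid could change protein adsorption or endosomal escape, while size could change clearance and access to splenic macrophages. The lipid might also act simply by making smaller particles. Any of these could plausibly give a fourfold lead, so retesting the same five would confirm them without explaining them. Check whether the other sixty include small particles without that lipid, or larger ones with it, although their other ingredients will limit the comparison.

The readout also matters. Once any particle delivers Cre, a macrophage turns red, and you recover every barcode it retained, including those from particles stuck in endosomes. Macrophages take up many particles, so the lead could substantially reflect uptake or DNA persistence. That still makes a reasonable shortlist, but the follow-up should measure function one formulation at a time.

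Barcode amplification bias is less worrying. Normalizing to the injected mix largely cancels it, and it is unlikely to favour five chemically related formulations by chance.

The best follow-up is a two-by-two comparison of helper lipid and size. Take one leading formulation and make it with either the shared helper lipid or an alternative from the screen, each at matched small and large diameters. Adjust size through mixing conditions, keeping molar ratios fixed, since changing PEG content would introduce another cause. Confirm size and encapsulation after purification, then inject each separately at the same mRNA dose, low enough to avoid saturating Cre recombination. Measure the percentage of tdTomato-positive splenic macrophages and barcode copies per cell in the total macrophage population. An advantage that follows the lipid at both sizes implicates the lipid, one that follows small diameter with both lipids implicates size, and one confined to the combination indicates an interaction. More barcode without more red cells would point to uptake or retention alone.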